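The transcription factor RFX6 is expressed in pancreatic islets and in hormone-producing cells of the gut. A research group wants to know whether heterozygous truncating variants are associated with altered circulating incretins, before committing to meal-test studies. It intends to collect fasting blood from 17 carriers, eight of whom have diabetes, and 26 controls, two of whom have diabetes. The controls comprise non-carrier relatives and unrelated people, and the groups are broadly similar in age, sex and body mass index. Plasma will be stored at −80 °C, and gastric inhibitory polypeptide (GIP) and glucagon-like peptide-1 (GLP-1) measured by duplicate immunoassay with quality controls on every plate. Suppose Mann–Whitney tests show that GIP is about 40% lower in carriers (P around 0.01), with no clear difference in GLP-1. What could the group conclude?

Let's put the obvious imbalance on the board: 47% of carriers have diabetes, against 8% of controls, and the groups are not individually matched. Could that produce the GIP difference without any effect of genotype?

If we use group means as a rough guide, diabetes would have to lower GIP by more than 90% to create a 40% overall deficit. Yet fasting GIP in common forms of diabetes is generally normal or somewhat raised, and the familiar defect is a poor response to the hormone. Treatment is unlikely to supply so large a fall either, and DPP-4 inhibitors actually raise intact GIP. With age, sex and body mass index also similar, control selection is an unlikely explanation. We can check by comparing the nine carriers and 24 controls without diabetes, looking for a similar effect size even if significance weakens.

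We should also consider that relatives are not fully independent, which could make the P value somewhat optimistic. That would matter most if one family supplied nearly all the low values. Otherwise it mainly widens the uncertainty, and having non-carrier relatives among the controls helps balance family background.

So we can conclude that heterozygous RFX6 truncation is associated with roughly 40% lower fasting GIP, a result that survives allowing for two hormones tested and fits the gene's role in gut endocrine cells. We have no clear evidence of altered fasting GLP-1, although a modest difference remains possible. Meal tests are justified to establish whether stimulated secretion is also reduced, and these data do not yet show that low GIP causes the diabetes.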